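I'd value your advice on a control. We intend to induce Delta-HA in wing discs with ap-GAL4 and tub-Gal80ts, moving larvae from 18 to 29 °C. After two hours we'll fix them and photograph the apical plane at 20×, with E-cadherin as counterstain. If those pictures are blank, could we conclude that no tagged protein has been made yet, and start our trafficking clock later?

You would be inferring absence from a survey suited to widespread, mature signal. Early in an induction, product may be confined to a few cells and to the place where it is made, so such a survey can miss it twice over.

Your dorsal cells could already contain Delta below that plane. You would then start the clock late and make transport seem too fast.

I suspect this because Notch driven by hh-GAL4 is detectable after two hours in widely spaced cells, probably the first to escape Gal80ts. It lies in endoplasmic reticulum around their nuclei. For your protein and driver, you'll have to look.

Take high-magnification stacks through entire dorsal cells, with ventral cells as background and a Calnexin co-stain. If you find isolated positives, make that time zero, return siblings to 18 °C, and sample hourly for a single-cell chase.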